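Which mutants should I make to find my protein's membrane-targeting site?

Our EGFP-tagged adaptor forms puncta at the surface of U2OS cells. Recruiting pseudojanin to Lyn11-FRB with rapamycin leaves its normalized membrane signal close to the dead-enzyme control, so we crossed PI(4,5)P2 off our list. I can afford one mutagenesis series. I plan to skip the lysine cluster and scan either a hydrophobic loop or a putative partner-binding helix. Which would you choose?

Keep the lysine cluster in the running, because these data have not excluded PI(4,5)P2. Expressing Lyn11-FRB can reduce a protein's membrane localization before any drug is added. Both of your groups express it, and normalization makes even a depleted starting pool read 100%. You may have tested only a small, tightly held remainder. This concern rests on a single protein and its mechanism is unknown, but checking costs less than a misdirected scan.

1. Transfect the adaptor alone, with Lyn11-FRB and with all components, and put free EGFP in another well. Keep expression, total DNA and imaging time comparable. Leave out rapamycin, and keep lipid reporters apart because they can also displace the adaptor.

2. Measure mean intensities at the membrane (M) and in the cytosol (C). Plot L = 100 × M/(M + C) without rescaling, and see whether the puncta survive. The comparison with and without anchor matters most.

3. Work out what full release would have looked like using 100 × L(EGFP)/L(baseline). If your floor were 16 and your baseline 20, losing everything would still read 80%.

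4. If the anchor lowers L, reduce its dose or swap tethers. Confirm that the baseline recovers and a lipid reporter still responds to rapamycin, then repeat. If L is unaffected and well above the floor, your result stands for retention over minutes.

5. Before ordering primers, omit the anchor and express constitutively active 5-phosphatase IV with the adaptor for around 14 hours. Include inactive enzyme and adaptor alone. Verify that a PI(4,5)P2 reporter is lost from the surface while a phosphatidylserine reporter remains.

If only the active enzyme removes the adaptor, the lysine cluster becomes a sensible first target. Long depletion may act indirectly, so test binding to PI(4,5)P2 vesicles with and without phosphatidylserine, which can strengthen it. If the adaptor withstands both kinds of depletion from a healthy baseline, move on to the loop or helix. These images alone cannot choose between those two.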